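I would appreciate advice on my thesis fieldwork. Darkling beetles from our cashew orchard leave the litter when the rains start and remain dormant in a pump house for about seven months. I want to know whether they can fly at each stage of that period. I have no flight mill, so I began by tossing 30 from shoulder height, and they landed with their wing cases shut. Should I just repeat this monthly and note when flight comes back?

Flight may never have gone away. Dormant darkling beetles can ignore tossing altogether while remaining able to fly, so your schedule could end up dating only the return of responsiveness. Since yours shelter from rain, give them wetness to escape and remove the walking route.

Lay an earthen tile in a plastic tray without letting it touch the sides. Add water to cover half of it, leaving a wet island. Place about 20 randomly chosen beetles there, and tally those that fly off, those that remain and those that enter the water. Repeat monthly until after arousal, giving fliers as a fraction of all tested.

There is no established waiting time, so time takeoffs in a pilot with dormant animals and fix a cutoff well past the slowest. Hold water level and time of day constant too.

Support for this approach is qualitative and comes from a single species. If nothing flies, check the arrangement with active adults when available and try another escape stimulus. Do not claim muscle loss without dissection.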